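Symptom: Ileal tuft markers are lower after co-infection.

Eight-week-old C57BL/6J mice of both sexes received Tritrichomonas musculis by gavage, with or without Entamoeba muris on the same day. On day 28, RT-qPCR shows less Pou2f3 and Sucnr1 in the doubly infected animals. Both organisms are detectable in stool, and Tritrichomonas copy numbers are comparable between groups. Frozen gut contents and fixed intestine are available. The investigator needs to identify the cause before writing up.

The usual response is to declare colonization equal from the stool results and start testing for immune suppression or changed protist metabolism. That skips the simplest cause. Tritrichomonas can decline in the cecum with no clear change in stool, and ileal tuft transcripts correspond to the cecal level.

Corrective steps:

1. Retrieve cecal contents matched to each animal's stool and ileal RNA, including uninfected and single-infection controls. This is the essential step. Do not use ileal contents instead, as they give scattered values and false negatives.
2. Weigh out about 150 mg. Bead-beat, hold at 95°C for five minutes, repeat the beating and finish the extraction.
3. Prepare purified ribosomal DNA amplicon for each protist. Calculate copies/µL as (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs), and dilute serially from 10⁷ copies.
4. Run qPCR and express the results as copies per gram. Life stages differ in genome content, so these are not cell counts.
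5. Make separate scatterplots of expression against cecal and stool copies. Fit expression on log cecal copies, group and sex.
6. Count DCLK1-positive cells along the entire distal roll. Assess each sex separately, since counts may rise mainly in females and gut length mainly in males.
7. If host responsiveness is in doubt, supply 100 mM succinate in drinking water for four weeks, with and without E. muris. Hyperplasia in both groups argues against a complete block, but partial inhibition could be hidden.

Interpretation: A common line, with co-infected mice at lower burdens, supports reporting that the weaker response was associated with reduced cecal burden. An offset at overlapping burdens suggests an additional mechanism. High cecal succinate does not exclude a burden drop, even in clarified supernatant.

Limits: The evidence is correlational and from one mouse strain. Genus-level primers also count nonsecreting species and pseudocysts. If cecal samples are unusable, report similar shedding and name reduced cecal burden as the leading untested explanation.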